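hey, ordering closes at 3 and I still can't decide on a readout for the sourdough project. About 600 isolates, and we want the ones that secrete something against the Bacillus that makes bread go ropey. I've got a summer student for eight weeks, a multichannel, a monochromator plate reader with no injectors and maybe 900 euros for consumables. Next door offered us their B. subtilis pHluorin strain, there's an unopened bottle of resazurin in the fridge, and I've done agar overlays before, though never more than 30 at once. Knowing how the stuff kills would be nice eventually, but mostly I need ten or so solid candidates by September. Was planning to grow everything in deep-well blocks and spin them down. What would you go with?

I'd go with agar overlays, stamped in 96 format, against a Bacillus that actually makes bread ropey. You know the method, it fits your budget, and it catches growth inhibition whatever the mechanism. Your 600 isolates fit in seven blocks, so even at 48 spots per plate in duplicate, that's under 30 rectangular plates.

Before 3, order about 100 single-well rectangular plates or 150 mm dishes, deep-well blocks and seals, clear 96-well plates, media, agar, catalase, proteinase K and about 50 low-binding syringe filters. Borrow a pin replicator or just use the multichannel. If you don't have a rope strain, request one today and practise on next door's B. subtilis.

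Grow the isolates for 24 to 48 hours at 30 °C and make glycerol copies first. Spot 2 µL onto buffered MRS agar with only 0.2 to 0.5% total sugar, including maltose for the sourdough specialists. Keeping sugar low matters most, because otherwise nearly everything makes an acid halo. Grow the spots for a day or two, anaerobically if possible, then overlay with 0.7% soft LB or tryptic soy agar containing roughly 100,000 to a million Bacillus per mL. Read the next morning, with a known producer and an acid-only strain on each plate.

Spin down cultures of just the best 40 or so. Adjust the supernatants to pH 6.5, treat with catalase, filter, and follow Bacillus growth by OD600 across twofold dilutions. Proteinase K will show which activities are likely peptides. Some isolates only produce well on agar, so keep any with striking halos. Allow one week for a pilot, three for screening and two for confirmation, leaving two spare, ideally for a test bake.

Leave the resazurin in the fridge, since acid and carried-over cells both distort it. Do accept the pHluorin strain. It would miss inhibitors that leave membranes intact, but it's a quick first look at how your final ten work. Match supernatants to the assay pH first, since acidic, lactate-rich samples can erase pHluorin's two excitation peaks despite the buffer, faking or hiding damage. Trust the ratio only if the reading at 440 nm excitation is below the mean of those at 400 and 480 nm, checking this on your controls first.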